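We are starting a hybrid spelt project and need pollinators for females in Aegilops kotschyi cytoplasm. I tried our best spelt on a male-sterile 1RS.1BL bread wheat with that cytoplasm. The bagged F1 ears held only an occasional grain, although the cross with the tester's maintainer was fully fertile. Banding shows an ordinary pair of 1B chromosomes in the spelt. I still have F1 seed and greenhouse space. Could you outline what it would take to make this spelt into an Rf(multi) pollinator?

First find out whether it already has a working allele. In this cytoplasm, a wheat can produce an almost sterile F1 even though the very same 1BS, still in one copy, restores normally after a backcross. Your fertile maintainer cross tells you that the cytoplasm is involved, but it cannot tell you that the spelt's allele is defective. One more generation could save you years of needless introgression.

1. Grow the sterile F1 and pollinate it with the 1RS.1BL maintainer. Using the F1 as the mother preserves the kotschyi cytoplasm, and any intact 1BS in the offspring must be the spelt's.
2. Identify seedlings with one 1B and one 1RS.1BL by markers or banding. Eggs transmit both normally, so sow about twice as many as you need.
3. Raise them together with a known single-dose restorer, the sterile tester and controls in wheat cytoplasm.
4. Bag ears before flowering. For each plant, divide the grains in those ears by their number of spikelets.
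5. Make your decision against the single-dose control. One copy usually gives about 2 grains per spikelet, or two thirds of full set. If your plants match it, the spelt already carries a functional restorer.
6. If they remain sterile, backcross further and try a second tester before concluding that you need to bring in another allele.
7. Whatever the outcome, test the spelt directly on each intended female. A chromosome that restores in one background can fail in another, and growers will be sowing the F1.

Do not replace the backcross by growing the few selfed grains as an F2. Pollen without the restorer competes poorly, so the expected sterile quarter may scarcely appear.

Recovery is known from only a little wheat material, and its cause is unexplained. Step 5 will show whether your spelt behaves that way.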